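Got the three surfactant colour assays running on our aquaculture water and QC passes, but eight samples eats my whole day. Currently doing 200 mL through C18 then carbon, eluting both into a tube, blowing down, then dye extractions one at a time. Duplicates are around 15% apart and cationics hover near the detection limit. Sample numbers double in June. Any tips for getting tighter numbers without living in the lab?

I'd stop combining the eluates and run the dye extractions in batches. C18 mainly recovers anionics and carbon mainly cationics. Once mixed, anionics pair with cationics and hide them from the dye, so pooling may be suppressing your weakest signal even while single-standard QC passes. Try one sample both ways with a cationic spike. If separation helps, run all three assays on both fractions and sum the results, since the split is incomplete. That doubles the assays, so get batching working first. If recovery stays poor, remove anionics from the cationic aliquot with anion exchange resin.

For time, load samples together on a 12 or 24 port manifold at about 5 mL/min. Pull air through the cartridges for 15 minutes before eluting, because residual water slows blowdown, then dry all the tubes at once at 35 to 40 °C. Extract one day and assay the next.

Do the dye step in PTFE-lined screw-cap glass tubes, using a solvent dispenser. Shake the whole rack for a fixed time, centrifuge for five minutes, and keep tubes capped until reading. Uneven shaking, droplets and evaporation are common sources of scatter.

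For cationics, halve the redissolving volume if you have extract to spare, or load 400 mL after checking breakthrough. Minimise transfers, since they stick to glass.

Before June, compare duplicate assays of one extract with duplicate full extractions to see which stage needs work. Near the detection limit, 15% is already respectable.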